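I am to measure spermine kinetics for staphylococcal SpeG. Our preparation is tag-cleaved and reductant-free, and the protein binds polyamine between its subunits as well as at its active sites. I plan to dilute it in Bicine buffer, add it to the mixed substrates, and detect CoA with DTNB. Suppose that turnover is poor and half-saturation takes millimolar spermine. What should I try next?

Before ordering another purification, I should think about that second binding site. A substrate that also binds outside the catalytic pocket may help set the enzyme's shape. If the adjustment is slow, a short assay reports partly on the tube that the protein came from.

Mine would come from a tube with no spermine. Polyamine orders an allosteric loop in SpeG and changes its assembly, which probably primes it. Starting without it can understate catalytic efficiency roughly a thousandfold, though other assay conditions may account for some of that. I could end up discarding good protein.

So next I will keep spermine with the enzyme throughout: 4 mM in a 100 µg/mL stock, then 0.4 mM in a 40 nM working stock. I will dilute that twentyfold into twice each test concentration, counting the 10 µM final carryover, and pre-incubate 50 µL portions until waiting longer no longer changes the rate. With an unprimed series alongside, matched in everything else, I will start the primed wells by adding 50 µL of 2 mM acetyl-CoA.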